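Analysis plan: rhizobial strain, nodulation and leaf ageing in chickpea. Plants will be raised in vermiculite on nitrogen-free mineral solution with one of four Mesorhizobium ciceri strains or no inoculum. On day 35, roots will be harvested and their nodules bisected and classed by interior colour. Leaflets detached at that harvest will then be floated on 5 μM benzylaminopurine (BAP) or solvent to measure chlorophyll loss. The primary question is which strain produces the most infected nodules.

A pink nodule interior ordinarily reflects leghaemoglobin in infected tissue, which makes colour a useful score. An exception arises when growing chickpea is watered with BAP. Its roots then form uninfected pseudonodules that also become pink at maturity, on visual evidence that has not been put into numbers. Such experiments call for stained sections and an uninoculated BAP-treated group.

In this design, BAP touches only detached leaflets, after the roots have been harvested. It cannot have induced any structure being counted, so those additions are unnecessary.

A scorer unaware of strain will bisect every nodule and record it as pink, white or green. The pot will be the experimental unit. Uninoculated pots will be inspected for nodules as the routine check on cross-contamination. Counts will be compared with a negative binomial model containing strain and block, and reported as ratios with 95% confidence intervals. Chlorophyll loss will be analysed separately. The number of pink nodules per plant will stand as the primary outcome.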